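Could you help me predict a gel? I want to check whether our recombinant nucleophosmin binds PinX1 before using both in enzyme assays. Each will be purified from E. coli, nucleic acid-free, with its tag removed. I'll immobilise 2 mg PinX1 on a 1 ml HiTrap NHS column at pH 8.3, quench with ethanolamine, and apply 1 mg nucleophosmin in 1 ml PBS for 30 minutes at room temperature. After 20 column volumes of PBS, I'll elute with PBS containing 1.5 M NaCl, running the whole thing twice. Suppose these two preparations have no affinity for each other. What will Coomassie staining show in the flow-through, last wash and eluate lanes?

Let's follow nucleophosmin through the column and ask what could hold it there. First we meet the agarose, its spacer and the quenched coupling sites. Agarose is hydrophilic, ethanolamine leaves neutral hydroxyl-bearing amides, and hydrolysed NHS esters leave some carboxylates. Nucleophosmin is acidic overall, so those charges should mostly repel it. It does have a basic nucleic acid-binding region, but that would have to grip sparse carboxylates through 20 column volumes at physiological salt. That is unlikely, and hydrophobic sticking to the spacer would not generally be reversed by high salt.

Next we have PinX1 itself, which is basic and could attract nucleophosmin's acidic tracts. That would be an affinity between the preparations, though, which we have supposed absent. With tags and nucleic acid gone, we also have no obvious bridge. If a real run gave an eluate band, a quenched blank column and an unrelated basic protein would help us interpret it.

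Could salt release PinX1 instead? It cannot break the amide linkage. Any noncovalently retained PinX1 might appear, but the usual alternating high-salt washes after coupling should already have removed it.

So we expect a strong nucleophosmin band at roughly 35 to 40 kDa in the unbound material, no visible band in the last wash, and no visible band in the eluate, in both runs. PinX1 stays on the column. Because we load 1 ml onto a 1 ml column, the liquid displaced during loading will be mostly buffer, and most nucleophosmin will emerge in the first millilitre or two of PBS after incubation. We should pool that with the flow-through to recover nearly all of the input.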